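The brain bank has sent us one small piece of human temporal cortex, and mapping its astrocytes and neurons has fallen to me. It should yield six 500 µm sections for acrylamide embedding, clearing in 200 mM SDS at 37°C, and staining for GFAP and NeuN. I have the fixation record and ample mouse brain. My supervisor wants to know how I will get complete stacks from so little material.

I must choose the SDS exposure from antibody depth profiles in mouse tissue before spending any human sections. Giving precious tissue extra clearing feels cautious, but one to two days tends to be best, and a third already costs labeling depth, probably by harming epitopes. Transparency would not warn me.

The substitution requires identical preparation, so I'll match the bank's fixation using three mice. Their sections will get one, two or three days of SDS, then 18–24 hours of antibody and full-depth imaging at constant settings. Plane by plane, I'll subtract mean background outside the segmented cells from mean intensity within them. For each marker, I want the half-maximum point as deep as possible without a loss of brightness, since epitope loss can flatten a profile deceptively.

This window has not held in every laboratory, and long fixation could shift it, so I cannot assume it. One human section will go to checking specificity and central labeling with the full stain. The other five can wait in PBS with azide at 4°C.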